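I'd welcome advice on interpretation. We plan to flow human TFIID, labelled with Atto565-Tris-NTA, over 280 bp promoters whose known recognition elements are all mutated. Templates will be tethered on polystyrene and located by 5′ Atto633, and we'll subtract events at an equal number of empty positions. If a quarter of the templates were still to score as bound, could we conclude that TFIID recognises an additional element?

The usual objection would be protein sticking to the slide, but your empty positions account for that. They do not account for the marker, which is present wherever DNA is and nowhere else. An attached group can give its carrier properties that it never had alone. Peptides made for binding assays sometimes become insoluble on gaining a dye, even away from the binding motif, although the reason is unknown.

Your DNA may acquire an attraction for the protein's label, since Atto633 can interact with Atto565-Tris-NTA. The size of that effect is unmeasured, but it would inflate your count and could send you searching for an element that doesn't exist.

Cut the dye away between mapping and adding TFIID. Don't rely on bleaching, which leaves its products on the DNA. Reorder the labelled primer with an NdeI site about six bases from its 5′ end, checking that the template has no other. Map, digest in place, wash, and omit spots that still fluoresce. Compare cut and uncut templates using both labelled TFIID and free label, and pursue only the protein-dependent binding that survives cutting.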